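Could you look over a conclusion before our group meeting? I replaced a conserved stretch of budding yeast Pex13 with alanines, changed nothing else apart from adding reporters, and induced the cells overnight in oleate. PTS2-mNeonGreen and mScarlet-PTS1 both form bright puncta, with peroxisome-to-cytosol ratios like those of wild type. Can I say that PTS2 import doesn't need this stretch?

Not yet, because spare Pex7 can sustain import even when its recycling fails. Put a tetracycline-responsive riboswitch just before the PEX7 start codon in both strains. Aim for tenfold less protein, confirm matching levels by immunoblot, and ease the repression if wild-type import suffers. Then measure again. If only the mutant loses PTS2 import while PTS1 stays normal, the stretch is required when Pex7 is limiting. Also compare organelle-pellet Pex7 with total Pex7 at native expression, since enrichment in the mutant suggests trapping. For now, report no defect detected at native Pex7 levels.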